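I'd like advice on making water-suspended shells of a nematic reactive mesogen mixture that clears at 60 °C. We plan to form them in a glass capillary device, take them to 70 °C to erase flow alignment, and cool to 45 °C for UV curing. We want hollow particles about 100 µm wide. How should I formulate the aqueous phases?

Your shells must pass from disorder to order while still liquid, protected only by whatever is adsorbed on them. Ordering may evict stabilizer segments that had entered the liquid, leaving weak spots, though that idea is untested.

With the customary 87–89% hydrolyzed polyvinyl alcohol, those would be acetate groups, and you could lose the batch just before curing. In short-pitch cholesterics, 5 wt% of such grades lets shells burst within seconds of cooling out of the isotropic phase, whereas 98–99+% grades preserve them. Your nematic may be more forgiving, so check.

Given your 70 °C step, start with 5 wt% of the 99+% grade (85–124 kg/mol) in both phases, dissolved at 90–95 °C. Don't count on tuning anchoring by temperature, since this grade removes that switch in cholesterics. Run a small sample through the program, approaching clearing at 0.3 K/min and filming the cooling, and compare shell counts before committing the batch.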